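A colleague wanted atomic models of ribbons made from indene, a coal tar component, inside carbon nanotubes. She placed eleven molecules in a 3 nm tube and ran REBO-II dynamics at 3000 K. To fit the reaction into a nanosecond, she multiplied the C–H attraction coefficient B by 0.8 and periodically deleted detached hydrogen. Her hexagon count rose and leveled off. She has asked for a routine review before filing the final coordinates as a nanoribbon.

The coordinates should not be filed yet, because a rising hexagon count could equally describe a cage. Bond energy falls faster than B does, and her 20% cut takes it from 4.53 eV to about 3.2 eV. Ribbons need roughly 3.7–4.0 eV, where enough hydrogen leaves to permit fusion but enough stays to cover the edges. Below that range, carbon tends to roll up or close. Deleting hydrogen compounds the problem by preventing reattachment.

I recommend redoing the calculation as follows.

1. Restore B and stop deleting atoms. In the C–H term B·exp(−βr), increase β alone from 1.4344 to 1.54 Å⁻¹, for about 3.8 eV. Vet any other edit by finding the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H parameters.

2. Use a flexible, periodic (18,0) host, keeping her loading of 33 guest carbons per nanometer. Include Lennard-Jones forces between wall and guest carbons, with ε = 0.00284 eV and σ = 3.4 Å.

3. Run NVT dynamics with a 0.1 fs step and 0.01 ps damping. Ramp at 100 K/ps to 3000 K, hold for 1 ns and minimize. Going hotter destabilizes the tube.

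4. Cover β = 1.50–1.57 at intervals of 0.01, since only one or two settings may succeed.

5. For every product, count hexagons and carbon-bound hydrogens, and average the guest atoms' distances from their best-fit plane. Look for many hexagons, about 0.6–0.8 Å and close to 0.3 hydrogens per guest carbon, then confirm the shape by eye.

6. Move β down for curled, bare carbon and up for lingering hydrogen-rich fragments. If nothing fuses, try a hydrogen-free diagnostic run. Fusion there implicates C–H chemistry.

The influence of starting arrangement is untested, so she should try several. Her report should also state that this tuned, catalyst-free model establishes neither real kinetics and mechanisms nor a preference for ribbons over inner tubes.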